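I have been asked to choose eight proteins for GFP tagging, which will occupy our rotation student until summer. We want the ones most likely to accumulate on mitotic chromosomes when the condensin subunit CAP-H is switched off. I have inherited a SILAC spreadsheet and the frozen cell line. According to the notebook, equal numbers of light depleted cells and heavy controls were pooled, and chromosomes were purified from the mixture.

The natural first move is to divide by histone H4 and take the top eight. But condensin loss seems to weaken chromosomes, so perhaps only half as many mutant ones came through. If co-purifying proteins did not fall with them, doubling every ratio would fill my shortlist with contaminants. I will look at the raw histones, and if they are low, I need new material.

I will grow surplus mutant cells, harvest at about 80% mitotic, and isolate the two populations apart under identical conditions, pooling around three preparations each. Before any SDS goes in, I will read each DNA concentration c within PicoGreen's linear range. The decisive step is combining the same DNA mass m from both pools, using volumes m/c. Only when the core histones sit near one will I rank by log2(R_protein/R_H4), where R is light/heavy.

Separate isolations bring separate errors, so modest gains must recur in independent pools. Evidence for fragility is indirect, so I will also compare DNA yields, and stain intact cells for the leading candidates before anyone starts cloning.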